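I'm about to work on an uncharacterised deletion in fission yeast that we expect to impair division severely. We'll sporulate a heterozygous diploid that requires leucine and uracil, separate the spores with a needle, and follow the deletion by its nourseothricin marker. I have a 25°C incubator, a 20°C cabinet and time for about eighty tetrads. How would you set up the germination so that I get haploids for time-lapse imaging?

You have to choose gentle conditions for a mutant whose tolerances nobody has measured. People usually do that by lowering the temperature and keeping the richest plate. But temperature and medium can act together, and what gives the fastest wild-type growth is not necessarily what a damaged cell survives best.

Your default would be rich YES agar. If the deletion happens to do badly on it, you could get only wild-type colonies and abandon a usable strain as inviable.

There is a precedent in budding yeast. In the W303 background, spores of the cytokinesis mutant hof1Δ die on rich medium at 25°C, while most grow on fully supplemented synthetic glucose medium, so they should be dissected and maintained on that. The evidence covers one gene in one background and has no known mechanism, which makes it only a reason to test yours.

Divide one sporulation into four sets of twenty tetrads. Use YES and defined EMM with glucose and full supplements, including leucine and uracil, each at both 25°C and 20°C. Leave out the drug, and give slow colonies extra time. For each condition, divide the number of deletion colonies by the number of wild-type ones. Take the condition that comes closest to one, and use it for patching and freezer cultures too. If YES already gives good recovery, stay with it.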